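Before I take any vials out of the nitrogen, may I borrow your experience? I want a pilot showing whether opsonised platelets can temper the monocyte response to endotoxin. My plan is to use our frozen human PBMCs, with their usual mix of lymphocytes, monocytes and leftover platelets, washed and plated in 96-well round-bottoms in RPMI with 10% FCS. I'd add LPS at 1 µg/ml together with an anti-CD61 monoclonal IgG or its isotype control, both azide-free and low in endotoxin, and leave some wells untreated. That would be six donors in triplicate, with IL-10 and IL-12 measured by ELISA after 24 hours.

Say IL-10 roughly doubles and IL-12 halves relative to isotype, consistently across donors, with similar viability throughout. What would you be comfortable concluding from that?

CD61 is integrin β3, so it isn't strictly confined to platelets. Some lymphocytes carry a little as αvβ3, and I wonder whether they could become coated targets too. To matter, they would need enough IgG on their surface to cluster monocyte Fcγ receptors. But each platelet packs roughly 80,000 copies of αIIbβ3 onto a tiny surface, and ordinary PBMC preparations contain plenty of platelets, many already stuck to monocytes. Resting lymphocytes carry very little by comparison. The densely coated particles will overwhelmingly be platelets, so I'd let that go.

More IL-10 with less IL-12 is just what I'd expect when monocytes meet clustered IgG alongside LPS. Your isotype accounts for soluble antibody, and the opposing cytokine changes with similar viability argue against general suppression.

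I'd be comfortable concluding that anti-CD61 shifts the endotoxin response towards an anti-inflammatory profile, most likely through opsonised platelets acting on monocytes. Consistency across six donors would make that a successful pilot, so go ahead and thaw them.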